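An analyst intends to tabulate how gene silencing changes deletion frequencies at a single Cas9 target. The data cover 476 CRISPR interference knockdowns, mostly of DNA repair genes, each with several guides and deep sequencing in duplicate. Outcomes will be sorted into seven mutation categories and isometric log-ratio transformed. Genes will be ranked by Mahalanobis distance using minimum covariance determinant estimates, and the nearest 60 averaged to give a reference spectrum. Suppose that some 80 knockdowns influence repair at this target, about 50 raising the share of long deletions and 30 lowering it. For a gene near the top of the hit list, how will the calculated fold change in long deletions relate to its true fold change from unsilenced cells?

A cell in this screen first loses part of its supply of one protein, then suffers a Cas9 break. It may rejoin and be recut several times until a mutation destroys the target. That scar is permanent, so harvesting and handling do not alter it. If the silenced gene plays no limiting part at this break, the cell makes the same repair choices as an unsilenced one, whatever the gene's annotation.

The main concern is that a library rich in repair genes might have a centre displaced from the unsilenced state. Here, however, about 396 of 476 knockdowns are inert, and only 17% are active. The minimum covariance determinant fits the tightest majority and tolerates that contamination comfortably, provided its retained fraction is below about 83%. The 60 nearest genes will therefore be overwhelmingly inert. Any active ones admitted must have spectra close to the centre, and their opposing effects partly cancel. Even ten intruders, each raising long deletions by 10%, would shift the reference by less than 2%. A serious bias would require most knockdowns to push the same way, contrary to the stated numbers.

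A second concern is that cells lacking an important repair factor may arrest or die before harvest, removing some outcomes. To distort the comparison, death would have to depend strongly on the type of scar, since uniform loss only reduces read counts. That could matter for an occasional gene, but nothing here suggests a general bias, and it would not move the reference.

The calculated fold change should therefore closely match the true fold change from unsilenced cells, with baseline error of roughly a few percent at most, small beside a top hit's effect. It should be computed from back-transformed proportions, and describes the share of long deletions among recovered outcomes at the degree of knockdown achieved.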